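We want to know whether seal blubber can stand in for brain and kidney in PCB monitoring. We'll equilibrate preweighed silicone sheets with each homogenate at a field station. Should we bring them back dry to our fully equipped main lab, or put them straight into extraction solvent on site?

An extract reports one total, whatever carried the analyte into it, and an extra contribution that varies between samples can imitate biology. Antibody blots for DNA:RNA hybrids suffer this way, because they also detect double-stranded RNA, whose abundance differs between strains.

Your sheets will absorb PCB-laden lipid, probably most from blubber, which would then seem to overpredict the other organs. Immediate extraction destroys the chance to measure that lipid.

Bring them back dry. Uptake can differ twofold or more between organs, regardless of fat content; thin evidence suggests 0.3% in brain against 0.6% in leaner kidney. Reweigh each wiped, rinsed, dried sheet on a microbalance before extraction. Divide its concentration by 1 + Kf, using its own fractional gain f and the lipid/silicone partition coefficient K (roughly 23).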